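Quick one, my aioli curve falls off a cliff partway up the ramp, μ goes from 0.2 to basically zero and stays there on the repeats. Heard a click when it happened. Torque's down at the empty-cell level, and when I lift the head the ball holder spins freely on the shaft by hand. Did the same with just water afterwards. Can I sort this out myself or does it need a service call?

You can probably sort this yourself. The ball holder has almost certainly come loose, so the shaft turns without driving the ball, which explains the click and the empty-cell torque with water too. Stop running it for now, as slipping can score the shaft.

Take the measuring system off the instrument before tightening anything, to protect the bearing, then check these in order:

- A grub screw or collet may have loosened. Clean off any oil and retighten it, seating the screw on the shaft's flat if there is one.
- A snap or push fitting may have disengaged. Reseat it and check that it locks.
- A pin, clip or bonded joint may have broken. If you see damage, or it still spins after tightening, order a replacement holder or shaft. Glue risks leaving it off-centre.

Check that the ball can't turn in its holder either. Then refit, redo the zero gap, zero the normal force and run a sample with a known curve. Keep the first ramp gentle and watch for wobble.

You only need service if the play is in the instrument's own coupling, or if torque stays at baseline with a secure holder and confirmed contact load. Discard everything from the click onwards and rerun the aioli, since the earlier points may include some slip.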